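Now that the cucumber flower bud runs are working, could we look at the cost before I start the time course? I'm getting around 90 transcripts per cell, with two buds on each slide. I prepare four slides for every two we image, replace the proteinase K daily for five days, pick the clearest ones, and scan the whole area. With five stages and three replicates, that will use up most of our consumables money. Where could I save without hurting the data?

Your biggest saving is to put more buds on each slide, because the imaging kit costs the same however little tissue it reads. At one bud per replicate, your 15 buds currently need eight runs and 16 prepared slides. If five fit within the imageable area, that becomes three runs, each carrying one replicate of every stage, which also keeps stage separate from batch. Embed them together and practise the layout on plain glass. If the older buds are too large, use two slides per replicate with stages mixed across them.

Next, stop preparing double. Plant cell walls remain visible after proteinase K digestion, so the clearest slides aren't necessarily the best, and each discard wastes a slide, reagents and any probe already applied. Choose on section integrity, gel attachment, DAPI and fluorescence background. Check background before and after the initial photobleach and again before staining on the run day, bleaching for another three hours if it is high. Unless you also lose slides to detachment or poor RNA, one or two spares for the study should do. Hold them in 70% ethanol at 4 °C, within your protocol's storage limit, before committing probe.

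The five days of fresh enzyme are probably unnecessary for the same reason, although that saves more time than money. Try one day with proteinase K at 47 °C, then hold in clearing buffer without enzyme at 37 °C for one to four days until the run. Cucumber buds may need different timings, so image one such slide before the time course, ideally from a block you have already run. Adopt it if counts stay near 90 per cell in comparable tissue, with similar background and blank barcode rates. Use that slide to test the denser layout too, then keep the protocol fixed. If a pilot costs more than the enzyme you'd save, compare background on an ordinary fluorescence microscope first.

Draw scan regions closely around the buds. This cuts instrument time and storage, but saves little cash if your core charges per run.

Keep all three biological replicates, from separate plants, and don't dilute the probes or stretch the imaging reagents. If money is still short, drop an intermediate stage before dropping a replicate.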